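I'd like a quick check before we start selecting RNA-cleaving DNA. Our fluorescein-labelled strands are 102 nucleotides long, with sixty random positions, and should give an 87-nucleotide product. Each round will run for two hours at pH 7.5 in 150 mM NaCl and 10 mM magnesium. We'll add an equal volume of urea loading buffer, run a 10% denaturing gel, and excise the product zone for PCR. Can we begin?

Your only test of success is how far a molecule travels. Mobility depends on several properties, so different species can arrive together and all be credited to the one you expect. In one capillary electrophoresis method, free plasmid moves with the lipid particles that package it, and integrating their shared peak overstates the free DNA.

Here a compact long strand can keep pace with an unfolded short one. You would overestimate cleavage, and PCR would multiply the uncut strands along with any catalysts, until they might fill the pool.

This is a known behaviour of some guanine-rich DNA. Salt carried into the loading buffer lets it fold, even in 7 M urea, and the fold survives the run. Heating alone is unreliable, because it refolds within minutes of cooling.

So change the workup first. Quench with 20 mM EDTA, precipitate with ethanol, and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt. Once the gel is ready, heat at 90 °C for five minutes and load immediately. When a product band first appears, elute it, heat it without salt and rerun it at once beside markers. Anything that returns to 102 nucleotides was never cut.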